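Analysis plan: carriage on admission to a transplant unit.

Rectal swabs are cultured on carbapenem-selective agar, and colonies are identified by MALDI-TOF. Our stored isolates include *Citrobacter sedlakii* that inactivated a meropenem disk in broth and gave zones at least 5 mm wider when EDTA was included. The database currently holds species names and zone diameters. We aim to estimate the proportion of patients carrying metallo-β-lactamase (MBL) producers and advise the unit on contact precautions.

These isolates will initially be coded "mCIM/eCIM positive; carbapenemase and class unconfirmed," with carriers kept on precautions. Counting them directly could inflate prevalence. Selective growth does not prove resistance, and in a dense suspension the chromosomal serine enzyme SED-1 may consume the meropenem. EDTA may then imitate enzyme inhibition by suppressing cells. This mechanism is inferred and its frequency unknown, so each isolate will be examined individually.

1. We will obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistant isolates with an MBL gene will count as confirmed.
2. All others will undergo repeat inactivation testing with imipenem and imipenem-relebactam, alongside serine and MBL controls. A zone restored by relebactam will support a serine enzyme.
3. Unresolved isolates will be sequenced for IMP variants, GES and IMI, with read depth examined for SED-1 gene amplification.

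Low MICs, negative PCR and ceftazidime-avibactam susceptibility will never suffice to clear a patient, since IMP-27 producers can show all three. Reclassification will require inhibitor or sequence evidence. Prevalence will be confirmed carriers divided by patients screened, with unresolved carriers listed separately.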